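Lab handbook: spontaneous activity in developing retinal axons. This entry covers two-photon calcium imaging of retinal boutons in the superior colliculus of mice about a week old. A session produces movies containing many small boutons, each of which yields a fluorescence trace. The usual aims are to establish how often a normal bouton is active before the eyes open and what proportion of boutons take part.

1. Establish the baseline in a transgenic GCaMP line with bright live labelling of these boutons. This matters most, because small structures with little indicator supply too few photons to reveal weak events.
2. Do not substitute a neonatal virus just because its sensor is newer. In immature cochlear terminals, viral jGCaMP8f can mean roughly tenfold fewer detections than transgenic GCaMP6, apparently through poor expression. Support for that explanation is limited, and retinal vectors may do well, so check yours against an age-matched transgenic.
3. Record for at least five minutes, correct movement, and divide ΔF/F0 peak counts by duration. Keep detection criteria fixed so that preparations are comparable.
4. Graph rates against resting fluorescence and noise, since apparent silence in dim boutons suggests missed events. Neither immunostaining nor normalising to labelled boutons rules this out.
5. State the recording length with the active fraction of visible boutons, because longer movies catch more of them firing.
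6. Keep unvalidated virus for large contrasts between identically injected groups, and label those rates as lower bounds, because small events may be absent from both.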